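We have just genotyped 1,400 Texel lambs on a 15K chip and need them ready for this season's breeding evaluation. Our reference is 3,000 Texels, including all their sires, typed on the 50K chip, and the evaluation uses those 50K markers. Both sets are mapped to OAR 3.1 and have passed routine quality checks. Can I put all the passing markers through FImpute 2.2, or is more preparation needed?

Yes, use them all. Cutting out regions becomes necessary when imputing to whole-genome sequence, if a dense mass of sequence variants with few chip markers beneath it stops FImpute from completing a chromosome. Your reference contains only 50K chip markers, so that mass of variants never enters the files.

Confirm that allele coding agrees between chips, check the pedigree for parentage conflicts, and run each autosome whole. For the usual accuracy estimate, withhold some reference animals, mask them to 15K and compare their imputed genotypes with the real ones.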